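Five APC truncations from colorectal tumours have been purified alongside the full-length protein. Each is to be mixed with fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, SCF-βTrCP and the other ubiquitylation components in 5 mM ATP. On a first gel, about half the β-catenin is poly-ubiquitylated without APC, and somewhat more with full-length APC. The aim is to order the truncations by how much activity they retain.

Let f be poly-ubiquitylated β-catenin divided by total β-catenin in a lane. Ubiquitylation requires phosphorylation, so a simple model gives f = 1 − exp(−kt), where APC raises the phosphorylation rate constant k.

Since f cannot exceed 1, stimulation cannot exceed 1/f(no APC). Here the AXIN1 complex alone converts half, which caps stimulation at twofold and makes partly active truncations look dead. When kt is small, however, f approaches kt, and differences in rate become differences in product.

Therefore, slow phosphorylation by partially inhibiting GSK3 in every tube. Start near 5 µM CHIR-99021 and stop at 30 minutes. Against 5 mM ATP, this dose leaves the reaction running, so it cannot serve as a negative control. It suppresses the no-APC reaction most, and you can expect roughly sixfold stimulation by full-length APC.

The best dose is only loosely established, so first titrate from 0 to 20 µM with matched DMSO. Maximize f(full-length)/f(no APC) while keeping the denominator measurable and some substrate unused. Then run all proteins at that dose in three independent experiments and report [f(variant) − f(no APC)]/[f(full-length) − f(no APC)].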